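When an output reaches its maximum on a fraction of the available activity, much of that activity can vanish unnoticed. In vascular muscle cells, inhibiting cyclic AMP signalling can reduce protein phosphorylation yet leave its maximal effect on calcium intact, probably because that effect needs only a small pool of kinase.

Microbiologists meet this pattern when counting plaques, the holes that phages make in bacterial lawns. A defence gene can curb phage multiplication with little change in the count, probably because even poorly productive infections make holes.

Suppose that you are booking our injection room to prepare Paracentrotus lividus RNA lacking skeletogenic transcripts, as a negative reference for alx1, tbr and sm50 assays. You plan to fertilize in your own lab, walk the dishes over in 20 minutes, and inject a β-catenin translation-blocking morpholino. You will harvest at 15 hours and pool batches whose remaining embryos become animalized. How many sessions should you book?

Before counting sessions, consider whether the activity you leave intact could drive the output you want removed. Embryos make β-catenin during the walk, and the morpholino spares it. Like the small kinase pool or the reduced phage yield, this supply can support a nearly full response. Your negative reference would probably be strongly positive, however many batches you pooled.

The required timing is a particular fact about this urchin. Its skeletogenic genes depend on β-catenin, but about 20 minutes of translation activates them to roughly control qPCR levels, even when embryos become animalized. That figure comes from light-released morpholino, and direct injection should behave similarly.

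Bring unfertilized eggs and sperm separately, inject the eggs, and fertilize here. Book one pilot session, and verify loss of all three transcripts against uninjected siblings. Use its RNA yield to calculate further bookings, and accept each batch for pooling by qPCR.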